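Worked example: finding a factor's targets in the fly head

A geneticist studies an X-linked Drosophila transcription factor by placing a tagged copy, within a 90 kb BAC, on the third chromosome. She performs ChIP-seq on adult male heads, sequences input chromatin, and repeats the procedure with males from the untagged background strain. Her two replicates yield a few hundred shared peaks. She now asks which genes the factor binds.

The conventional analysis subtracts input, discards peaks seen in untagged flies and annotates the rest. Its weakness is that the strains differ in DNA content as well as in the tag. Although the BAC sits on chromosome 3, its reads align to the X, doubling male coverage across 90 kb. Doubling both ChIP and input also doubles their difference, which can lift background over the threshold in both replicates. This one stretch may furnish something like a quarter of a short peak list.

She should therefore treat the whole cloned region as excluded until shown otherwise. After locating its ends, she removes its peaks and infers the binding motif from the rest of the genome. A removed peak earns its place back through independent evidence, such as a strong motif close to a distinct summit, provided comparable random windows there seldom contain one. Only afterward does she name targets, documenting what was removed and returned.

How generally this artifact occurs is uncertain. If the region is no denser in peaks than its flanks and has a normal motif frequency, marking it may be enough.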